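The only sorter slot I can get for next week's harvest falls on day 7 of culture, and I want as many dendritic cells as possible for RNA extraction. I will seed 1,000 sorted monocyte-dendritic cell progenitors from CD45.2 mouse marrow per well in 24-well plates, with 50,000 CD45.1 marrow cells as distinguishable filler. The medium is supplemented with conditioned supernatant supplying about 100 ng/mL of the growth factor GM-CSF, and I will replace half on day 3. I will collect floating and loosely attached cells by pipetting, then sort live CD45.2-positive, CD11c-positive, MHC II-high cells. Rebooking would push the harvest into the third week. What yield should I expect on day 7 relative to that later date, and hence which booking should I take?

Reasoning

Whether waiting buys more cells depends on how long those 1,000 progenitors keep producing them. Monocyte-dendritic cell progenitors have little capacity for self-renewal. In GM-CSF they divide in a burst and differentiate over several days, and no CD45.2 stem cells are present to replace them. Four to six net doublings would give 16,000 to 64,000 descendants per well, though that is only illustrative, and just a fraction would pass the MHC II-high gate.

Could day 7 be too early for that gate? Whole marrow cultures can keep yielding dendritic cells into a second week, but they contain earlier progenitors that feed later waves. These sorted cells start further along, so a week should be enough for them to differentiate. Mature dendritic cells then divide little and survive for days. Once production stops, deaths shrink the population, and the longer-lived macrophage descendants tend to stick to the plastic and escape pipetting.

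Meanwhile, the filler keeps growing. It starts with a fiftyfold numerical advantage and does contain earlier progenitors, so a third-week well could look thriving while holding very few CD45.2 dendritic cells. The marker keeps filler out of the sort, but cannot stop it consuming nutrients and acidifying the medium.

That makes me ask whether the culture could run down even before day 7. The GM-CSF dose is generous, the starting density is low, and half the medium is renewed on day 3, so starvation within a week seems unlikely. The peak might fall a little before the slot, but missing it by a day or two costs far less than missing it by ten.

Take the day 7 booking and proceed as planned. I am fairly confident it will yield more, plausibly thousands of sortable cells per well and severalfold or more above a third-week harvest, though the direction is much surer than the size.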